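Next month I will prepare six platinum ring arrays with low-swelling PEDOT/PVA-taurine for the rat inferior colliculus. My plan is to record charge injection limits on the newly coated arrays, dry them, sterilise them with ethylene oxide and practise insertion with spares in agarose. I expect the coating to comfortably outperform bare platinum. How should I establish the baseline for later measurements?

The baseline belongs after sterilisation and full rehydration. This coating's injection limit drops after drying and ethylene oxide, so fresh readings can overstate safe charge. You can still expect several times bare platinum's limit, but your own arrays must tell you the size of the drop.

1. After 24 hours in buffered saline, record injection limit, impedance and storage capacity.
2. Obtain the limit with balanced biphasic pulses of 100 microseconds per phase. Increase current until the cathodic end voltage minus access voltage equals −0.6 V against Ag/AgCl. Divide the charge per phase by geometric area.
3. Dry for 24 hours or longer, sterilise, aerate, resoak for 24 hours and repeat everything. Do not skip pulsing because storage capacity looks steady, as it initially misses this loss.
4. Average each array's sites and calculate its after-to-before ratio.
5. Insert the spares into 0.6% agarose at 2–6 mm/s. Expect little electrical change, but look for detached coating.

Recheck polarisation in the implanted rats, and judge subsequent bench changes against step 3.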